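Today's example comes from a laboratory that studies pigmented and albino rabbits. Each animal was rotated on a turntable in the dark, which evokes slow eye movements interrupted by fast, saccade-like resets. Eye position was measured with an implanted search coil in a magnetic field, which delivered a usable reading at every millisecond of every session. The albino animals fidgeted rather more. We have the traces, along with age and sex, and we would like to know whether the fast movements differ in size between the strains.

Most of you would begin by averaging the amplitudes for each rabbit and comparing the strains in a regression. Before we accept that, let us ask when it would lead us astray.

It would do so if one strain's eye movements were recorded less completely. Imagine a slow camera that loses the pupil whenever an animal fidgets. Some fast movements would be chopped in two and others would vanish, with the longest at greatest risk. The restless strain could seem to make smaller movements purely because of the gaps. With such data, you would also report a model containing each animal's percentage of invalid samples.

Now look at what we actually have. A coil does not need to see the pupil, and these coils gave a usable reading every millisecond. The fidgeting cost us no samples, so there is no loss to adjust for. Your first instinct was right, and we can carry it out.

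First, convert the coil signal to degrees using each animal's calibration. Second, identify the fast movements with the same velocity criterion in both strains, over the same portion of the rotation. Third, take the change in eye position from the start to the end of each movement, and average the absolute values within each rabbit. Remember that the rabbit is your independent unit, however many movements it makes.

Fourth, plot those means by strain and fit `amplitude ~ strain + age + sex`. With a single row per animal, you need no random intercept. Fifth, examine the residuals and check that no one rabbit is driving the answer.

Finally, report the strain difference in degrees with its confidence interval, and mention that the records were complete. You can then interpret it as you would any ordinary comparison between two strains.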